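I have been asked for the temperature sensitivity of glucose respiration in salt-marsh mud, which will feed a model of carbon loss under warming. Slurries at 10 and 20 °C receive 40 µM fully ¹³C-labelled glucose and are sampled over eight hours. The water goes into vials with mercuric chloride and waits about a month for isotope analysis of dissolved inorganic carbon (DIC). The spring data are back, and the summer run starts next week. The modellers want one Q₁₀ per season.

My Q₁₀ is a ratio of two slopes, so I need each vial to reflect its sampling time. Mercury may leave some cells respiring leftover glucose. Inflated early vials would flatten a slope and inflated late ones would steepen it, so the errors need not cancel.

For summer, I will freeze 2 ml unpoisoned at −20 °C alongside every vial, including time zero, and measure labelled and native glucose by GC–MS with salinity-matched standards. Each vial's excess ¹³C is E = [DIC] × (sample ¹³C atom fraction − natural atom fraction). It cannot exceed six times the labelled glucose lost since time zero. I will exclude and report vials that overshoot beyond combined measurement error.

Then I can fit the slopes, correct for withdrawals, headspace, dilution and the labelled fraction of glucose, and divide the warm rate by the cold one. Small failures could still pass, since some consumed carbon becomes biomass.

Without frozen partners, spring's Q₁₀ stays provisional. High time-zero E would be a warning, but clean zeros cannot clear later vials.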